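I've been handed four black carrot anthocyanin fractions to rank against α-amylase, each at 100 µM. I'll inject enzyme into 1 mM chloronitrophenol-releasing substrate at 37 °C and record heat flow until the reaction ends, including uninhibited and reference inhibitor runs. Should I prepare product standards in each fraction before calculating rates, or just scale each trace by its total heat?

Plant material and product will share one solution, and that can change how strongly a product registers, unseen by blanks that lack it. With black carrot, apparent chloronitrophenol release at 405 nm can be high enough to hide inhibition, perhaps through enhanced absorbance. Labs disagree, so I'd check any null obtained that way.

But an absorbance error needs an absorbance measurement, and I'm recording heat. However yellow the cell becomes, its colour never enters my calculation. Product standards would be correcting a signal that I don't collect.

I'll take the second route. Rate is starting substrate concentration times baseline-corrected power, divided by total heat. As usual, I'll confirm that the total heats are similar, plot rate against remaining substrate, and rank the fractions from those curves.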